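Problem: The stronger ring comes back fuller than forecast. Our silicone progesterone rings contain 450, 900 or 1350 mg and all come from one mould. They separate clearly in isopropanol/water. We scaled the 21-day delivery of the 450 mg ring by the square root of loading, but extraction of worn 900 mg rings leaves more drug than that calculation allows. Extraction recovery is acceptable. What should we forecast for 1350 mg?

Likely cause: Progesterone may be saturating the vaginal fluid, which amounts to less than a millilitre. Once that happens, drug leaves the ring only as fast as the body removes it. Isopropanol/water imposes no such limit, and square-root scaling assumes there is none.

Check: Compare milligrams lost from the two worn strengths, and repeat the bench test in aqueous medium. Overlapping aqueous curves raise suspicion. Nearly equal losses during wear, well below sink release, are stronger evidence. Saturation itself is an inference from limited data, so rely on your returned rings.

Remedy: If the losses match and most drug remains, provisionally forecast that same mass for 1350 mg. Square-root scaling from 450 mg would be about 70% too high.

Next, fit each sink curve with a burst and two exponential pools. Leave their sizes alone and divide both rate constants by (1 + γ), choosing γ to reproduce that strength's mean 21-day loss. Each strength, including 1350 mg, needs its own worn-ring calibration. Retain the alcohol test for discriminating batches.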